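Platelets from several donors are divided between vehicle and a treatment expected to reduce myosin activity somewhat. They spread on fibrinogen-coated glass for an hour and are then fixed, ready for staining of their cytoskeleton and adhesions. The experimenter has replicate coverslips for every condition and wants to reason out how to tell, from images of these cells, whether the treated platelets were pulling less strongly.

Building a normal-looking platelet appears to take very little myosin activity. Force can fall by about half while outline, alignment and adhesion length hardly change. The packing within those structures does loosen, and the measurements follow from how packing produces signal.

First, phalloidin fluorescence scales with the amount of F-actin, so a looser bundle gives less signal for its width. Acquire STED images with pixels of about 20 nm, draw profiles perpendicular to bundles, and calculate background-subtracted integrated intensity divided by full width at half maximum. This ratio should decrease.

Second, a myosin cluster holding less protein binds less antibody. Co-stain myosin IIA for STED, segment with one threshold, and take the median cluster intensity in each cell. This should decrease too.

Third, dispersed vinculin produces more scattered localisations. On separate coverslips, perform STORM with Alexa Fluor 647 and run DBSCAN inside adhesions, starting at a 17 nm radius and a minimum of 15 points. Report clusters per adhesion area, cluster area, localisations per cluster, and density, defined as localisations divided by cluster area. Area should rise as density falls. Check the parameters against localisation precision and control background, fix them, and confirm that neighbouring values agree.

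Fourth, every signal also depends on labelling and detection, so localisations are not molecule counts. Those factors are comparable only when a donor's conditions share staining, imaging settings and blinking correction.

Fifth, cells from one donor are not independent. Choose regions blind in 20 to 50 cells per condition, average within cells, and compare paired donor summaries.

Finally, report adhesion length, alignment and spread area as controls. Ragged outlines, lost alignment and extra actin nodules suggest stronger inhibition, for which confocal imaging can suffice. Packing reflects force only indirectly and the evidence is limited, so pilot 3 µM blebbistatin against vehicle and confirm the force loss on micropost arrays.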